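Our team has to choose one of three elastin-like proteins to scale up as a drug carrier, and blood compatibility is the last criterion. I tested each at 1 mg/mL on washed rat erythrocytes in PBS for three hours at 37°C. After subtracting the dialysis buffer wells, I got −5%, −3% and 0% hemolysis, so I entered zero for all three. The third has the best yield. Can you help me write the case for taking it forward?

Hold off on the selection, because those zeros may conceal a real difference. Negative values suggest that protein is sparing cells from lysis that occurs in dialysis buffer alone. If an inert protein also reads near −5%, your favorite lies about five points above the proper baseline.

First, retest all three beside bovine serum albumin (BSA) prepared in that dialysis buffer. Match each candidate's molarity, adding a 1 mg/mL control where sizes differ substantially. Include buffer-only wells, fully lysed wells and time-zero samples.

Second, score the absorbances as 100 × (candidate − BSA) / (full lysis − BSA). Keep the buffer result in a separate column. No standard correction has been established, so you must measure this baseline on the same plate.

Third, follow up any modest excess with a concentration series and another inert protein, as poorer protection can resemble weak lysis.

Then apply your compatibility limit to the new values, and let yield decide among the candidates that pass.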